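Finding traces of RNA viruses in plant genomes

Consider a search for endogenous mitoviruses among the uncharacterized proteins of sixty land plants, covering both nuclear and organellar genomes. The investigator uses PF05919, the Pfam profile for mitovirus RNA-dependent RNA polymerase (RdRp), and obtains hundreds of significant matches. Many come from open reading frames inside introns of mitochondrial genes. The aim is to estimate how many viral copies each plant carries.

The location inside mitochondrial introns is the telling detail. Group II introns often encode maturases, which are related to reverse transcriptases (RTs), and such proteins have been included in the alignment behind PF05919. The profile therefore recognizes them, and raising the threshold cannot be relied on to exclude them.

The remedy is to divide the source alignment by phylogeny. Characterized members identify the RdRp and RT groups, and each group yields its own profile. A hit is retained only when its RdRp bit score exceeds its RT bit score. Known proteins withheld from training show how narrow a margin must remain unresolved. If a release proves clean, only the comparison against RTs is needed.

Retained proteins are then excluded if BLAST strongly matches them to RTs or PalmScan finds an RT-like core. The rest need two further supports, such as a PalmScan RdRp core and a BLASTP score above 50 bits against a known RdRp. Counts are reported at every stage, and endogenous status is established separately from flanking plant DNA.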